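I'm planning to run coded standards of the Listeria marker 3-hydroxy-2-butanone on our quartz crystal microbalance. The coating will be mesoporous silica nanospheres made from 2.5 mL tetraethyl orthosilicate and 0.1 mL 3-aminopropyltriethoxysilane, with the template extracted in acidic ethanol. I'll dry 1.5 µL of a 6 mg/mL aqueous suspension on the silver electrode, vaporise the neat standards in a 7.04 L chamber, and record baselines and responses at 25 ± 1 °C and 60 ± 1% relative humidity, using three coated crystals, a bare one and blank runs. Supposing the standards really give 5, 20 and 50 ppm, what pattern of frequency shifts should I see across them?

Starting with the vapour, your chamber holds about 0.29 mol of gas, so 5, 20 and 50 ppm correspond to roughly 0.13, 0.51 and 1.3 mg of acetoin. The coating weighs only 9 µg, so it cannot appreciably deplete even the lowest standard.

Acetoin then enters the pores and binds to amines and silanols. Acidic extraction preserves the aminopropyl groups, although it leaves many protonated unless you neutralise them. That may change the affinity, but the surface remains polar and able to hydrogen-bond. The question is whether it fills too early to distinguish your standards. Your recipe gives at most roughly 0.6 mmol of amine per gram, or 5 nmol per crystal, equivalent to about 0.5 µg of acetoin at one molecule per site. Identical responses would require nearly all available sites to be full at 5 ppm. That is unlikely for mainly reversible hydrogen bonding in competition with water, especially with silanols adding capacity, although some curvature is reasonable.

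The crystal also weighs adsorbed water. At 60% relative humidity that load is substantial, but it is already in your baseline. A one-point humidity change could matter to the precision of the 5 ppm reading, and your blanks will show by how much. It is unlikely to reorder standards spanning a tenfold range.

You should see negative frequency shifts on all three coated crystals, smallest at 5 ppm, intermediate at 20 ppm and largest at 50 ppm, allowing you to rank the coded standards. The magnitudes will probably grow somewhat less than 1:4:10 as the stronger sites fill. Absolute shifts will depend on the crystal frequency and how each drop dries, but the ordering should agree. The bare crystal should respond only slightly, and the blank runs should stay near baseline.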